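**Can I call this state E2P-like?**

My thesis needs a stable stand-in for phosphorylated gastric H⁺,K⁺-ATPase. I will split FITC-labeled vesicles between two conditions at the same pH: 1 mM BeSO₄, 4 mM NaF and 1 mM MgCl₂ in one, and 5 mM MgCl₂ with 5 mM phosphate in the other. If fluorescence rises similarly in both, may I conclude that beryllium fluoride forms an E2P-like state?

**Best answer**

You may. Magnesium and phosphate generate genuine E2P, so you have the right reference, and both conditions should brighten the enzyme by around 7–8%.

The analog to be wary of in this assay is aluminum fluoride. At 1 mM AlCl₃ with 4 mM NaF, it gives an outsized decrease that seems to owe more to interference than to pump conformation. Neither of your solutions contains aluminum, so that concern calls for no extra work here.

Let each sample reach a steady baseline, add its ligands and record until the signal levels off. Correct for dilution as usual, then calculate the percentage change as 100 × (F − F₀)/F₀, where F₀ is the baseline and F is the plateau. Repeat with independent preparations and show the two responses side by side.

“E2P-like” is also the appropriate wording, since the analog imitates the phosphoryl group. Run the two conditions as planned, and report matching rises as formation of an E2P-like state.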